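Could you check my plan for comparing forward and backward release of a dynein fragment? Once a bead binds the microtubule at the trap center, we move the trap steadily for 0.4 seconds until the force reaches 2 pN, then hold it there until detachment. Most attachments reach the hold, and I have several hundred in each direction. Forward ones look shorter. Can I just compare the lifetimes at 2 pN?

Yes. Plateau lifetimes become suspect when a trap jumps so abruptly that it loads the bond at thousands of pN/s, possibly changing how it lets go. Your force rises from zero to 2 pN in 0.4 seconds, or 5 pN/s, so there is no such spike.

Start each clock when the hold begins and check that survival is roughly exponential. For each direction, divide the number of releases by the total time held, including time from attachments that outlasted the recording. Bootstrap the forward-to-backward ratio and report it as the asymmetry at 2 pN.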